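Counting individual DNA breaks in fixed cells requires a fluorescent tag on every broken end. Recipes borrowed from cell-death assays miss some, probably because the tagging enzyme adds the mixture's natural nucleotides much faster than the dyed ones. An end can thus be extended and still be invisible.

Identifying peptides from mass spectra has a similar weakness. If the search list includes unreliable predicted sequences, a near copy can claim the real peptide's spectrum. The spectrum is assigned, but wrongly. In each case, something limited is used up without delivering what was wanted.

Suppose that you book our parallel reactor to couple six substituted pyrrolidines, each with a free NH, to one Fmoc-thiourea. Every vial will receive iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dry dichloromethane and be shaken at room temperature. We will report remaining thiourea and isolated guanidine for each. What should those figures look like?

They may well show high conversion and modest yields. Each molecule of carbodiimide, like a spectrum, goes to a single taker. Your pyrrolidine is the right one, but TMP is also a secondary amine. The slowest pyrrolidines should suffer most, and you might drop useful members of the set. Purification, like deleting a false match, cannot return what was taken.

We know that TMP, hindered as it is, intercepts the carbodiimide in morpholino couplings, where its adducts are the chief side products. With pyrrolidines we only suspect it, so ask us to check a pilot vial for thiourea plus 107.16 Da. We recommend a second pilot with tertiary N-ethylmorpholine instead, since a large excess boosts morpholino yields while Fmoc survives. Start with 1.1 equivalents of amine, add 1.2 of iodine and 10–20 of N-ethylmorpholine, and dispense the thiourea last.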